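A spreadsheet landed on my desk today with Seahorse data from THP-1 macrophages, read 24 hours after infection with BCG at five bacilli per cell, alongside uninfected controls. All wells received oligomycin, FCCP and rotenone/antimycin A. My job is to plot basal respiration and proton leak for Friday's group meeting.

Five bacilli per cell, with FCCP in every well, makes me distrust the last reading. At that load it can climb after FCCP and the inhibitors, dragging both calculated parameters down, even below zero. I'll open the raw traces first. Any ending above baseline invalidates the subtraction, though lower endings could still be inflated.

I won't clip negatives. I'll request a rerun adding six wells per condition with vehicle replacing FCCP, then subtract their mean normalized post-inhibitor minimum from that condition's last baseline for basal respiration, and from its oligomycin minimum for leak.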